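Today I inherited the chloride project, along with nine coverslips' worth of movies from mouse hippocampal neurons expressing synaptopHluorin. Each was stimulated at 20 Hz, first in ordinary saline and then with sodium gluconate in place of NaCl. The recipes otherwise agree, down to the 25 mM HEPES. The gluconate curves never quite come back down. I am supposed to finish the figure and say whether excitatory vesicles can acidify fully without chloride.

First I need to vary the buffer as well as the anion. I will make chloride, gluconate and methanesulfonate salines at 5 and 25 mM HEPES. The matched recipes look reassuring, but trapped HEPES starts to govern the endpoint once chloride is gone. The idea is that chloride efflux supports glutamate entry, which balances the pumped charge, so without it proton delivery runs out early. That mechanism is only inferred, and I should see the pattern myself.

I will switch solutions at the last moment and use luminal VGAT antibody to set inhibitory boutons aside. Amplitudes will probably drop, so I will normalise each rise to its end-of-train value and let the exponential's plateau float.

I also need a rate uncontaminated by endocytosis. That means fast pH 5.25 MES straight after the train, roughly five frames per second, and a fit to the surviving signal, plus an unstimulated quench for background and exchange time.

If the plateau goes away in low HEPES or methanesulfonate and acidification stays slow, my legend will say that chloride speeds acidification and the plateau depends on buffering.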